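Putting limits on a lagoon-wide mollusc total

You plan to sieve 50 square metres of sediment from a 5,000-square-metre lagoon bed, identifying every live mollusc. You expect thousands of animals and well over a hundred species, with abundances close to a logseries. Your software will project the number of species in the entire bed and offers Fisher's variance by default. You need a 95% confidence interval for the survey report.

Override the default. Scaling up a hundredfold carries about three to five times the standard error it shows, even when the model is right.

1. Fit α from s = α ln(1 + n/α), where s counts species and n counts animals.
2. With a = 50 and A = 5,000, obtain ω = aα/n and S = α ln(1 + A/ω).
3. Put U = S − s, x = a/(a + ω) and X = A/(A + ω).
4. Compute the area-based variance, Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x).

This brings coverage back to about 95% for logseries communities. State that assumption and enter S ± 1.96√Var(S) in the report.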